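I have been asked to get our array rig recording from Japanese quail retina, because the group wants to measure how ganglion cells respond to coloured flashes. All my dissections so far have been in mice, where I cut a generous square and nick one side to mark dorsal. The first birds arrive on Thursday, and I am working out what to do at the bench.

Quail are birds, so I should rethink that square. In chicks, corners tend to set off spreading depression, which can silence the entire piece, and my nick would add another injury. I will pick a patch that never creased during flattening, cut it about 2–3 mm wide with a smoothly curved edge, and sketch where dorsal lies. If avoiding a crease leaves me less tissue, I will take less. Extending this bench experience to quail is plausible but unproven, so I will watch for a travelling milky front and fading flash responses.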